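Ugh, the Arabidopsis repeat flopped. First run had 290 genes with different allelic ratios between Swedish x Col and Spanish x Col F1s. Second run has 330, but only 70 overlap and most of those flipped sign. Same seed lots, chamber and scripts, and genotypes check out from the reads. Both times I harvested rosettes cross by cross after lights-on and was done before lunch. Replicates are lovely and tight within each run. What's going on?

My best bet is harvest order. Going cross by cross through the morning confounds genotype with time of day, just when light and the clock are changing thousands of transcripts. Where two alleles differ in phase or light response, their ratio moves too, so even a pattern shared by both F1s looks like a difference between them when they're sampled an hour or two apart. Replicates cut minutes apart would still be tight, and reversing the order in the second run would flip the signs.

Check your notes or tube numbers for the order, then use the reads as a clock. Over the morning, total CCA1 and LHY expression should fall while PRR7 and GI rise. If the cross that looks later swaps between runs, you've very likely found it. The 70 shared genes should also be strongly rhythmic or light responsive in published diurnal data.

If the timing markers match, look next at tray position, since crosses grown in separate blocks may have swapped light or watering conditions. It's also worth checking raw Col and non-Col counts for a few flipped genes, because a reversed contrast can come from the sample sheet even with identical scripts, although that wouldn't explain the small overlap.

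For the next run, randomise positions and harvest in blocks containing one plant of each cross, with about six replicates per cross. Keep it all within 30 minutes at a fixed time, say four hours after lights-on, freezing immediately and recording the time for each tube. Analyse with a beta-binomial model that includes block. If timing itself interests you, sample both crosses together at one and four hours and test the interaction.

I wouldn't trust either list yet, and a covariate can't rescue a run where time and cross are completely confounded. The shared genes that kept their sign are your best provisional candidates, provided the order really did reverse.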